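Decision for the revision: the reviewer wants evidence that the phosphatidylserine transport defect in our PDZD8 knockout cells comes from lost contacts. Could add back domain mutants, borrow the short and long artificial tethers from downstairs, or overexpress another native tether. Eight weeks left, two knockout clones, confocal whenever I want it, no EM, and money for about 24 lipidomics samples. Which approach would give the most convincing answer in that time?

Borrow the artificial tethers. Rescue by an unrelated bridge is the most direct evidence that lost contact causes the defect. Domain mutants take longer and can disturb both tethering and lipid transfer, while another native tether brings its own functions.

First confirm that the tethers bridge the organelles your assay reports on, since PDZD8 also acts at ER contacts with late endosomes.

- In weeks one to three, make low-expressing stable pools in both clones. Test both lengths by confocal with a contact reporter or PLA, and choose the one that restores contacts closest to parental levels without clustering organelles. Choose in the knockouts, since tethers that both work in normal cells may rescue differently. The linker can also alter targeting and organelle position, so match tether signal on the organelle rather than total expression.
- In weeks four to six, run each clone with a single-anchor control, the chosen tether and wild-type PDZD8, in three independent experiments. That uses 18 samples, leaving six for parental cells with control or tether.
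- Keep the last two weeks for analysis, and book the lipidomics now.

Use labelled serine and follow conversion of phosphatidylserine to phosphatidylethanolamine if you can, because steady-state levels can hide a transport change.

If the tether restores contacts and transport, you have your answer. If it restores only contacts while PDZD8 restores both, either proximity alone is insufficient or that tether makes contacts with the wrong spacing or location. In that case, soften the claim and test an SMP domain mutant, which is worth cloning in parallel.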